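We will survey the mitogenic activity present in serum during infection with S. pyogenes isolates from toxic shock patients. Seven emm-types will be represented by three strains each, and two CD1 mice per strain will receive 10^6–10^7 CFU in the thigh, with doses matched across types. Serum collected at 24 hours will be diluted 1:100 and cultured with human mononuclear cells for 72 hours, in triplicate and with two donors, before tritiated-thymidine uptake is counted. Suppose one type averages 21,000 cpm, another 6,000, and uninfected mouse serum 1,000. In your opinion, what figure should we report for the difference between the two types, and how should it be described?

Report a roughly fourfold difference in background-subtracted thymidine uptake. Describe it as greater mitogenic activity in the serum of mice infected with the first emm-type, measured at 24 hours and at a 1:100 dilution.

Uninfected serum gives 1,000 cpm, so the responses attributable to infection are 20,000 and 5,000 cpm. The uncorrected ratio of 3.5 slightly understates the difference because both values include that background. Give the raw means too, which correspond to stimulation indices of 21 and 6.

One might wonder whether the second type simply survives or spreads less well, leaving fewer bacteria to release superantigen. Matched doses do not guarantee matched burdens a day later, and this would matter if you were claiming a difference in output per bacterium. Your survey, however, asks how much activity is present in serum during infection. Growth, spread, secretion and clearance all contribute to that quantity. If a smaller burden explains the lower value, the serum is still less mitogenic, so the comparison stands without any correction for CFU.

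Keep the figure in the units you measured. Proliferation is not generally proportional to mitogen concentration, so it describes a fourfold difference in the cells' response. For its uncertainty, average the triplicate wells, compare types within each donor, and treat the three strains as the replicates for each type, with mice nested within strains. The two means alone cannot supply a confidence interval.

Suitable wording would be: "At 24 hours after infection with matched inocula, serum from mice given type A isolates induced approximately fourfold greater net thymidine incorporation in human mononuclear cells than serum from mice given type B isolates (20,000 versus 5,000 cpm above uninfected serum, at 1:100)."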